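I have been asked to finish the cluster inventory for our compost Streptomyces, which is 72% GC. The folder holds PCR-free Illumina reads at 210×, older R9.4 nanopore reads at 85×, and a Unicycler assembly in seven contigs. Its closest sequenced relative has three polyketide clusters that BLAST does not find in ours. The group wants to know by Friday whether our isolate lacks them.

BLAST can only search what was assembled. Unicycler starts from an Illumina graph and mostly uses nanopore reads to untangle it, so anything the library barely sampled may never appear. At this GC, that could be a tenth of the genome or more, however deep the run.

So my first job is a Canu assembly from the nanopore reads alone. I will polish it with Pilon, since R9.4 indels would spoil gene prediction. Then I will align the two assemblies as nucleotides and work out (Canu length − Unicycler length) / Unicycler length, leaving out contaminants and duplicated ends. Do the three clusters sit in sequence that only Canu recovered?

I also need to map raw nanopore reads to the relative. I can write "absent" if Canu lacks a cluster and no reads specifically cover it, ideally with some joining its flanks. Until then, it is "not detected in the Unicycler assembly".

Labs report mixed results, and hybrids can be nearly complete at 30–68% GC. My alignment will have to show whether ours is affected.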